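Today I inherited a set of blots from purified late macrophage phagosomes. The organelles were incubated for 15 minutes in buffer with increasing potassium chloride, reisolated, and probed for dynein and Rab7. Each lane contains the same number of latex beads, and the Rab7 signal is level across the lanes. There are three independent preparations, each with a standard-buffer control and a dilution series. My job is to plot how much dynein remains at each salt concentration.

Dividing dynein by Rab7 is the usual calculation, and it goes wrong when treatment removes the reference. Cholesterol extraction from late phagosomes can do that: roughly half the Rab7 and flotillin depart, while dynein persists in a less clustered state. The ratio then doubles misleadingly, and transport may fail despite the retained motors. Evidence from different labs is uneven, so the thing to check is the reference signal per organelle in one's own samples.

Here the bead numbers are equal and Rab7 is level. These salt washes have left the reference in place, so I can normalize to it as usual.

I will start by using each dilution series to confirm that both proteins fall within the linear range, choosing a shorter exposure if necessary. Then I will measure the bands with consistent boxes and subtract local background.

Next I will divide dynein by Rab7 in every lane, and divide that value by the ratio for the standard-buffer control on the same blot. The result is the proportion of dynein left divided by the proportion of Rab7 left. Since the latter is one, multiplying by 100 gives the percentage of dynein remaining.

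I will do this separately for the three preparations, treating each preparation as one replicate. The figure will show percentage remaining against potassium chloride concentration, with individual points, their mean and their spread. Any band too faint to quantify will be marked as below the measurable range.

Finally, I will write a legend stating the incubation time, the equal bead loading and the normalization to Rab7. If the ratio drops as salt rises, I will read it as dynein coming off the phagosomes. If it stays flat, I will report no detectable release over this range. The question concerns only the amount bound, and the existing blots are enough to answer it.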